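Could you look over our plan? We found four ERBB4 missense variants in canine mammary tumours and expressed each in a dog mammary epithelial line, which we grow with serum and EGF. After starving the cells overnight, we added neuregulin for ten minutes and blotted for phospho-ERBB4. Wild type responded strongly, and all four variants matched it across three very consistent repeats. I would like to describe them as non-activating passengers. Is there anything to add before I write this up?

Yes, measure phosphorylation after several days without EGF. Activating ERBB4 variants can match wild type after overnight starvation and a brief pulse, however consistent the repeats. For now, write "undetermined: comparable to wild type after acute stimulation; prolonged deprivation not tested".

1. Thaw early passages and confirm expression. Months in EGF medium can erode wild-type expression even under antibiotic selection.
2. Add an empty vector line and a known activating variant, such as human S303F with its own wild-type partner. Carry these through every experiment, and confirm that your antibodies recognise both species.
3. Run a deprivation time course with that pair, sampling perhaps on days 2, 4, 6 and 8. Choose a day when they clearly separate. Eight days is the working duration for human MCF10A cells, but the evidence is thin and dog cells may differ.
4. Plate all lines sparsely in complete medium. The next day, day 0, wash and remove EGF, keeping the serum and other supplements.
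5. Maintain each line with and without 50 ng/mL neuregulin-1β from then on, feeding everything on one schedule.
6. Lyse on your chosen day and blot for phospho-ERBB4, total ERBB4 and a loading control. Divide each phospho/total ratio by that of the matching wild type in the same medium. Report total receptor too, because deprivation can shift it. Phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK provide supporting evidence.
7. In parallel, seed 2,000 cells per well in 96-well plates and use the same media. Divide final viability by day 0 viability, then normalise to wild type, which can itself drive growth with neuregulin.

Call a variant activating if its phosphorylation reproducibly exceeds wild type, ideally with extra growth. Negatives mean nothing unless S303F separates in that run. Even then, retest them in a second model, such as IL3-deprived Ba/F3 cells, because variants often score in only one system.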